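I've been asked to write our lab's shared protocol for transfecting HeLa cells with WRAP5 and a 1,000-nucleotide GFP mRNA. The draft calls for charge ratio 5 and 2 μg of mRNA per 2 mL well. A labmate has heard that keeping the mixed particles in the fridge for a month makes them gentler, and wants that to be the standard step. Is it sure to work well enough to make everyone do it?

It is workable, but I can't promise that it beats using less. Fresh particles at our draft dose release about 20% or more of the cells' lactate dehydrogenase (LDH), and 20% is the toxicity cutoff. After 30 or 90 days mixed at 4 °C, they cause very little release and still express. Whether they keep their full potency is unknown, so the wait might buy us nothing over a smaller dose.

My default will therefore be fresh particles with 1 μg of mRNA and 3 nmol of WRAP5 per well, which is nontoxic.

For anyone who needs more expression, I'll add an option. They should store a 2 μg mix for 30 days, reserving unmixed mRNA at −80 °C and peptide at 4 °C. Then they should compare it with fresh 2 μg and fresh 1 μg from those stocks, on one plate and one blot. If fresh 2 μg proves nontoxic, they can skip storage. Otherwise, they may adopt the stored mix if it is nontoxic and outperforms fresh 1 μg in two batches. Everyone else uses fresh 1 μg.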